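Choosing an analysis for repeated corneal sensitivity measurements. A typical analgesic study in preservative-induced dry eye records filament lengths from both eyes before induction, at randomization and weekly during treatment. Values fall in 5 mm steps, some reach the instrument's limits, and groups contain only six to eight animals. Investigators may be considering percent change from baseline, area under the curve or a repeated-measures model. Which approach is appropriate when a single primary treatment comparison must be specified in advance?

I would prespecify an analysis of covariance on each animal's mean filament length across the treatment weeks, with treatment as the factor and the randomization value as the covariate. Average the eyes first, since the animal is the experimental unit, and report the adjusted difference in millimeters with its 95% confidence interval. Averaging over eyes and visits smooths the 5 mm steps enough for a linear model. Use the pre-induction reading to confirm sensitization and set entry criteria.

A repeated-measures model gives much the same answer with complete data and is preferable if you expect missed visits. Include baseline, treatment, categorical week and treatment by week, with a simple covariance structure and Kenward-Roger degrees of freedom, and name one contrast as primary. If onset should be slow, specify only the later visits.

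Area under the curve adds little with evenly spaced readings, although it suits a time course after a single dose. Keep percent change descriptive, because it handles baseline inefficiently and magnifies noise at short lengths.

Decide beforehand how to score the limits, such as 0 for no response at 5 mm, and report how often they occur. Use a permutation test as a sensitivity check. If pilot data put more than roughly a fifth of readings at a limit, prespecify a censored or ordinal mixed model instead.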